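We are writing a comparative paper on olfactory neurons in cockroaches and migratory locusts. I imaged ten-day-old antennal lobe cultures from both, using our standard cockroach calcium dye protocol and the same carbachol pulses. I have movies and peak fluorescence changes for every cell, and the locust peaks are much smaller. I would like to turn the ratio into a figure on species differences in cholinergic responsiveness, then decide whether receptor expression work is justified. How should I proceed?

A ratio taken now could present a difference in dye handling as a difference in physiology. Locust neurons in culture quickly sequester and discard several widely used AM indicators, so identical loading does not guarantee comparable signals. No rescaling or detrending recovers calcium changes that the dye never reported.

1. Reopen the movies. Granular cell bodies and sinking baselines are warnings. Only one laboratory's qualitative observations document these failures, so test your dye directly alongside the replacement.

2. Load new cultures of both species with Cal-520 AM, which performs well in larval locust antennal lobe neurons cultured for a week or more. Use L15 with 10 mM HEPES, pH 7.3, for a 10-minute wash and then for 90 minutes of loading with 8 µM dye at 30 °C.

3. Validate that indicator in each species, because the whole comparison depends on it. Staining should remain diffuse for a full session, and unlit fields should stay bright. Add the ionophore calcimycin at 5 µM early to some dishes and late to others. Since it acts independently of receptors, weak responses indicate a dye problem. A late drop means you should shorten recordings or adjust loading. Injection is the fallback.

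4. Image under continuous perfusion with low 475 nm light, 4 × 4 binning and one 500 ms frame every 2 seconds.

5. After a 10-minute baseline, deliver 1-minute pulses of 10 µM carbachol separated by 9-minute washes. Look for reproducible peaks and full recovery. Close every run with calcimycin.

6. From background-subtracted frames, calculate ΔF/F = (F − F₀)/F₀, where F₀ is fluorescence before treatment. Score responses as 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Scores beyond about 110% may reflect damage.

Build the figure from those scores. If the gap persists with the indicator validated in both insects, receptor expression becomes a reasonable next question.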